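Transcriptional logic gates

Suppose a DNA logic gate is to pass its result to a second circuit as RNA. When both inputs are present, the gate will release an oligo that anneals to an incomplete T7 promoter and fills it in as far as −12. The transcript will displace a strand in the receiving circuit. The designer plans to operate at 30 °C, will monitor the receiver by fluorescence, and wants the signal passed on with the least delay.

The annealed oligo leaves a nick, and the designer must decide which strand carries it. Base pairing suggests that the options are equivalent, while the polymerase's reading of the template suggests keeping that strand whole. Both arguments mislead. A non-template nick at −12 gives slower transcription, and the displacement it triggers takes about twice as long as with a template nick. The non-template design remains slower at low gene or polymerase levels.

A fast gate therefore has a continuous non-template strand, and its released oligo forms the upstream part of the template strand. Such a gene responds about as quickly as an intact one, although that comparison rests on different transcripts and reporters and may miss a small cost.

To verify a gate, test its own transcript with both nicks, an intact promoter and activator-free controls, using one enzyme batch. Record onset delay and half-time, since saturated endpoints conceal speed. If the placements match, adjust timing through gene concentration or toehold length.

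Reserve the non-template nick for deliberate delay elements, and give this gate a template nick.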